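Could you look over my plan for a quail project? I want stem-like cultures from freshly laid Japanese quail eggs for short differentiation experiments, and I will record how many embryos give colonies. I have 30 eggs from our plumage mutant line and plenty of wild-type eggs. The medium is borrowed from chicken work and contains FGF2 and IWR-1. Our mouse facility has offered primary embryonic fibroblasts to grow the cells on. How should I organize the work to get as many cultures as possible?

Obtain the STO mouse fibroblast line before opening any mutant eggs. In FGF2 with WNT inhibitors, chicken blastoderm cells mostly differentiate on primary mouse embryonic fibroblasts (MEFs). Expect colonies from about one chicken embryo in ten on MEFs, but from most on STO. Quail may rank the feeders differently, so first run these steps with wild-type eggs on both, and use that pilot to settle inhibitor doses too.

1. Grow STO in DMEM with 10% fetal bovine serum. Treat with 10 µg/mL mitomycin C for two hours, wash, and freeze enough for derivation and passaging.
2. A day ahead, thaw the feeders into 24-well plates coated with 0.1% gelatin.
3. Gently pipette each area pellucida apart and give it its own well.
4. Add XAV-939 alongside your IWR-1, and set FGF2 at 4 ng/mL. In chicken, the inhibitor pair improves success on STO but cannot compensate for MEFs. Leave out PD0325901 and CHIR-99021, which reduce colony formation.
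5. Feed daily. After two to three days, apply Accutase for five to seven minutes and move the cells to fresh feeders in 12-well plates.
6. For each feeder, divide the embryos giving stem-like colonies by the embryos seeded. You are looking for flat colonies with large nuclei and prominent nucleoli.
7. Compare POUV, SOX2 and NANOG with fresh quail blastoderm, and test embryoid bodies for all three germ layers. Stain for SSEA-1 as well, after checking that it is informative in quail.

Commit the mutant eggs to whichever feeder performs well. If wells differentiate, question the feeder before adding FGF2, since 10–20 ng/mL makes chicken cultures harder to passage.

Finally, have your differentiation experiments ready to go. Even good chicken cultures last only several passages, so freeze some cells early and check that they recover.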